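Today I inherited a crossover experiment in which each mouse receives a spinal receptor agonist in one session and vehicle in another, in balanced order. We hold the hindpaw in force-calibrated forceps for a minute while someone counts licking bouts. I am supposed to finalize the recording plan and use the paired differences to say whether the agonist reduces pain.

Pairing will not tell me why a mouse licked less. Intense pain can bring on shaking that probably crowds out licking, so I could mistake sensitization for relief. I will time shaking alongside licking as a main outcome, then score licking for five minutes after opening the forceps. Mice should settle quickly on vehicle days. If drug days bring extra shaking and lingering licking, I will report a heightened response despite fewer bouts during the squeeze. I will claim relief only if responding declines, nothing replaces it, and movement stays intact.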